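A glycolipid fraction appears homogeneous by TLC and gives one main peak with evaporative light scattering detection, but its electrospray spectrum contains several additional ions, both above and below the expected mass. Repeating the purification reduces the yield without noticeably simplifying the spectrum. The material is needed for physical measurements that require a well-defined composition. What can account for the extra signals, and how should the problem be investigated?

Most likely, many of the extra ions form in the electrospray source from a single compound, which would explain why repurification changes nothing. Real homologues are also possible, because TLC barely separates them and one light scattering peak can hide them. Pause purification and consider these causes in order.

1. Adducts and clusters account for higher masses. Sodium, potassium and ammonium adducts lie 22, 38 and 17 above the protonated molecule, while chloride and formate lie 36 and 46 above the deprotonated one. Dimers appear near twice the mass and fade on dilution. A few millimolar ammonium acetate often simplifies the pattern.
2. In-source fragments account for lower masses, typically through loss of water (18), deoxyhexose (146), hexose (162) or an acyl chain. Reduce the cone voltage and source temperature, and they should shrink relative to the parent.
3. Real congeners differ by 14 or 28 for chain length, 2 for unsaturation or 42 for acetylation. These need a shallow reversed-phase separation, as more silica will achieve little.
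4. Background contaminants include polyethylene glycol, with its spacing of 44, and plasticisers. They appear in a process blank and call for fresh solvents and clean glassware.

The quickest test is LC-MS on a shallow C18 gradient, overlaying the extracted ion chromatograms. Ions made in the source follow the parent's retention time and peak shape exactly, whereas real components usually shift. In the same session, run a blank, a tenfold dilution and a gentler source setting. Use accurate mass and MS/MS on anything still unexplained. If the material is a mono-rhamnolipid, a weak coeluting positive ion 146 higher may come from rhamnose attaching in the source, so count the anomeric signals by NMR before taking it for an impurity or the true parent.

If everything traces to one compound or the instrument background, confirm purity by quantitative proton NMR with an internal standard and proceed. Ion intensities are not mole fractions, and NMR distinguishes homologues poorly, so quantify any congeners by calibrated LC or by GC of the released fatty acids. You can then separate them or report a defined mixture, although surface tension work is particularly sensitive to traces of more hydrophobic material.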